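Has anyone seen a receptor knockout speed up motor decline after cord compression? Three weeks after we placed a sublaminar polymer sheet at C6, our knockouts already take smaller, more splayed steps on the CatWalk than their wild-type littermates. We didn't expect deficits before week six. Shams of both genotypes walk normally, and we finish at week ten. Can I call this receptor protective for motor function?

Not yet. Such early changes could be pain guarding, which can make the more capable genotype walk worse. Add von Frey and tail flick tests alongside gait every fortnight. At week ten, judge motor ability against each genotype's shams using swim speed, which spares the paws from loading, and accelerating rotarod. Hold off rod training until then, since it might rehabilitate the mice. If knockouts are more sensitive yet better at both tasks, your ranking is probably reversed. Support for this explanation is thin, so check whether a non-sedating analgesic improves their walking.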